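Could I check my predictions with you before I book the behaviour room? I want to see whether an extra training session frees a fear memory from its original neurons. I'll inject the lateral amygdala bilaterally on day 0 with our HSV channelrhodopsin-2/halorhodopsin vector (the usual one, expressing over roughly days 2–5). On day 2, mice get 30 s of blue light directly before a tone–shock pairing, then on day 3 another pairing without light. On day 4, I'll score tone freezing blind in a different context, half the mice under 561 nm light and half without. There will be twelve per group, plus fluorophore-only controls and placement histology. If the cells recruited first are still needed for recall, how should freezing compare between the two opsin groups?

Your freezing score depends on a chain that starts with which cells get the virus. Blue light makes those neurons more excitable just before the pairing, favouring their recruitment. Some of the trace will land in uninfected cells, and some infected cells will lie beyond the light, but those losses should shrink the effect without abolishing it. Because one vector carries both opsins, the cells you bias are the ones you can later silence.

The second pairing could recruit additional neurons. To hide a deficit, they would have to support recall on their own, which is the very alternative you are testing. Halorhodopsin could also fade before testing, but day 4 is inside your expression window, so substantial loss is unlikely. At readout, the new context removes most contextual fear, and the fluorophore controls cover effects of light itself.

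If the first cells are still needed, opsin mice under 561 nm light should freeze clearly less to the tone than opsin mice without light, probably with some freezing remaining. Fluorophore controls should freeze similarly either way. Should you get no difference, you would need to show that the same silencing works after a single pairing before concluding that the memory had moved.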